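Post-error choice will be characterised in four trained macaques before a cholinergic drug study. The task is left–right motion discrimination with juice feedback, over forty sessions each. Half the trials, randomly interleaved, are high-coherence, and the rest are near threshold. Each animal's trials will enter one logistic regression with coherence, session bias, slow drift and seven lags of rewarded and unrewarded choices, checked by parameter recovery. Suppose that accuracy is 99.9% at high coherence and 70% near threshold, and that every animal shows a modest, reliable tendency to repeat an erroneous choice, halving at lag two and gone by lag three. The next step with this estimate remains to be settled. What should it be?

A tendency to repeat errors can arise without the error influencing anything. If an animal favours one side for a while, that preference produces both the mistake and the next choice. Session bias and slow drift are already in the regression, however, and parameter recovery tests whether they can be separated from the history weights. An effect that vanishes by lag three, with seven lags available, also lacks the long tail expected from leftover slow drift.

Brief disengagement is a more serious alternative. A monkey that stops watching and presses one side for a few trials would generate repeated errors with just this sort of decay, and a single regression would blend those episodes with attentive behaviour. That would argue for a latent-state model, particularly before a drug that affects attention. Yet such episodes would fall on easy trials too, because difficulty is randomly interleaved, and a monkey ignoring the stimulus would get about half of them wrong. An easy-trial error rate of 0.1% therefore limits stimulus-blind responding to about 0.2% of trials. Overall errors run near 15%, almost all near threshold, so disengagement could supply less than one error in a hundred. That is too little to account plausibly for the effect, and a mixture model would have almost nothing to find.

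The remaining concern is whether the estimate is stable enough to serve as a baseline. Errors on 30% of difficult trials over forty sessions provide ample events, rewarded and unrewarded choices have separate weights, and the pattern appears independently in all four animals. Near-threshold errors also give repetition a reasonable interpretation, as a short-lived bias acting when the evidence is weak. Its neural origin need not be known to ask whether a drug changes it.

The estimate can be accepted, with good confidence, as a short-range history bias in engaged animals. The next step is to proceed to the cholinergic study, using the same task and regression with each animal's weights as its baseline.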